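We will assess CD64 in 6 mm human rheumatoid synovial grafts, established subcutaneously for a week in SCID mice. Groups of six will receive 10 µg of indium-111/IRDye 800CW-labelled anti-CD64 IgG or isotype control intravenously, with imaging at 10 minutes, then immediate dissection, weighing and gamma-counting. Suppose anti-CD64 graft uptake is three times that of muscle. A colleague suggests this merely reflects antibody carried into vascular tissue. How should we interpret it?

Intact IgG circulates for days and crosses vessel walls over hours. At 10 minutes, nearly all the label will still be in blood, with little reaching synovial macrophages. Counts per gram will therefore mainly reflect blood content and early leakage, and a healing, inflamed graft could easily hold three times as much as resting muscle. The colleague is probably right, and this ratio cannot be read as CD64 binding. We expect the isotype control to give a similar ratio. We will move imaging and dissection to about 48 hours, count blood alongside the tissues, and claim targeting only if graft uptake exceeds that of the isotype after allowing for blood activity, ideally confirmed by blocking with unlabelled antibody.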